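A dormant darkling beetle that makes no attempt to fly when tossed is easily written off as flightless. Put it on a wet tile surrounded by water, however, and it may fly away. It had the ability all along, and probably lacked only the motivation.

The export protein SEC23A can be written off just as quickly. Removing it hardly delays delivery to the surface in cells making little cargo, but plainly delays it in busy ones, probably because its relative SEC23B manages light work alone. Neither an ability nor a requirement need show until something calls on it.

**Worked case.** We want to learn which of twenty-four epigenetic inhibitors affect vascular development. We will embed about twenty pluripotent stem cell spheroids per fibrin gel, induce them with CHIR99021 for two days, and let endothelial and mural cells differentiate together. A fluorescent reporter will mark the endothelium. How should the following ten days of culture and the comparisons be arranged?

The open choice is the background against which each inhibitor is judged, and any one background calls on only some of a system's machinery. Added growth factors take the place of the water or the heavy cargo, and an inhibitor's target that of SEC23A. Without them, an important target could be dismissed.

The analogy might suggest simply stimulating every culture, but these networks don't allow that shortcut. VEGF and FGF2 promote outward sprouting over assembly inside spheroids, without much changing the final quantity. DAPT abolishes vessels only in their presence, whereas BMP inhibition removes more area in their absence.

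After withdrawing CHIR99021, give every inhibitor in two media, one basal and one containing 50 ng/mL VEGF and 20 ng/mL FGF2. Refresh every three days. Image sprouting around day 6 and networks on days 12–14. Measure each effect against same-plate vehicle in the same medium, and pursue hits from both.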